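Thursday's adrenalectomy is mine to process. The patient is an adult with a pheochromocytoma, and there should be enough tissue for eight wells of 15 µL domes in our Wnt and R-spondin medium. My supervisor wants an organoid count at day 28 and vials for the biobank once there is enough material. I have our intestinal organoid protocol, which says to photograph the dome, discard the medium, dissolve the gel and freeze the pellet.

If I copy that protocol, I might bank the wrong thing. With this tumour, cells can leave the gel and produce organoids outside it after about a fortnight. Those staying behind weave a web that shrinks into a compact lump near day 28, just when I would be looking for a big organoid.

I therefore need a 4× mosaic of each whole well, at all relevant depths, on Thursday and every week afterwards. The first gives me the dome boundary and the aggregates to discount. My sheet gets columns for outside organoids, inside organoid-like structures and lumps. With one size cutoff, I will divide organoids by viable cells plated, stating day and location and leaving lumps out.

Before feeds I will look for loose organoids, then draw medium slowly from an empty area and inspect it. For banking, the medium and floor rinse get collected before the gel is dissolved. Lumps get their own tube, and a final scan shows what I missed.

The evidence is slight, so my mosaics will have to confirm the location. Recovery after freezing is unproven, so I will test-thaw a vial.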